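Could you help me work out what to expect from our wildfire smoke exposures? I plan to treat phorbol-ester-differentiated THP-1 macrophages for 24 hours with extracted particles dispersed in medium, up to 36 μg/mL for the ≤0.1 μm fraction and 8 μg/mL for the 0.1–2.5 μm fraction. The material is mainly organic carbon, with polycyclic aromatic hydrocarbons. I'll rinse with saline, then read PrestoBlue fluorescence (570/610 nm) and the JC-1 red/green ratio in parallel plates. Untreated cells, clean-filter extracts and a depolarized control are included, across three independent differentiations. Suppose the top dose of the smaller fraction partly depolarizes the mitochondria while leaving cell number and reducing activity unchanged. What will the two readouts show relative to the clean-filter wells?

I first want to know how much light the particles could intercept. Assuming 100 µL over 0.32 cm², the top dose supplies about 11 µg/cm². Smoke organic carbon absorbs roughly 0.5–1 m²/g in the blue-green and less in the red, so complete retention would remove around 5–10% of the light per pass. Ultrafine particles settle slowly and the rinse removes suspended material, so I expect nearer a few percent. That is small beside a JC-1 ratio drop of tens of percent.

Could they glow or react instead? Polycyclic aromatics mostly need ultraviolet excitation, and should contribute little against bright JC-1 staining, still less at 570/610 nm. Residual redox-active organics should also be minor beside continuous cellular resazurin reduction. Unstained, particle-treated cells would confirm the background.

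PrestoBlue could plateau if incubated for hours, but with reducing activity unchanged, both groups would still read alike.

I therefore expect PrestoBlue near 100% of the clean-filter value and a lower JC-1 red/green ratio, between the clean-filter and fully depolarized controls. Resazurin reduction draws on cytosolic as well as mitochondrial enzymes, so this pattern fits partial depolarization in viable cells.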